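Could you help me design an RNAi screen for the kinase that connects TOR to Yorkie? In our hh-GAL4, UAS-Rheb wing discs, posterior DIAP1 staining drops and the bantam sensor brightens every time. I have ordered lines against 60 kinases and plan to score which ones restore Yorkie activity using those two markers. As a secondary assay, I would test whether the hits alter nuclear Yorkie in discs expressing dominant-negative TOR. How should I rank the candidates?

First establish that there is a loss of Yorkie activity to rescue. Excess TOR signaling can lower both your markers while Yorkie-driven transcription holds steady. DIAP1 and bantam both protect against apoptosis, so your screen could end up ranking modifiers of a death response.

1. Cross fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter into the Rheb background. Run yki RNAi alongside to show that each can drop.
2. If they disagree with your markers, test Yorkie occupancy at diap1 and bantam by chromatin immunoprecipitation. Collect 150–200 discs per genotype, and include IgG, an unrelated locus and Yorkie knockdown.
3. If the reporters fall, ideally with occupancy, rank kinases by reporter rescue.
4. If they hold, recast the project as a screen for regulators of DIAP1 protein and bantam activity. That mechanism is unknown, and its independence from Yorkie rests mainly on negative evidence, so retest hits with the reporters.

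Score transcription in your secondary assay too. With TOR blocked, Yorkie gathers in pouch nuclei and loses inhibitory phosphorylation, yet binds and activates its targets less.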